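What does it take to show that a tool touches only one kind of cell? The driver γGT-Cre, used to delete genes in mouse kidney, can pass a check on a limb bone while deleting in the spine. Bent tails and vertebrae, possibly of local origin, may then be ascribed to the kidney.

Antibody against Ly6G is a standard means of eliminating neutrophils. In allergic lung, however, many eosinophils express Ly6G, and they too can disappear, probably by direct depletion, leaving neutrophils with the credit for their effects. In both cases, selectivity was assumed beyond the ground that had been searched.

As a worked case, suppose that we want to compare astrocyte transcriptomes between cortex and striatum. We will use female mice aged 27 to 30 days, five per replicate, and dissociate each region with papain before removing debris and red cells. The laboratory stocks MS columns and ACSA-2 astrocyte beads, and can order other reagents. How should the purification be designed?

ACSA-2 alone would be trusted just as the driver and antibody were. Any additional cells it captured would be the spine or the eosinophils of this experiment, and unequal numbers of them would masquerade as regional differences between astrocytes. Here, though, the unintended targets can be physically removed before the tool is used.

In such tissue, direct selection can give about 60% astrocytes and 35% O4-positive oligodendrocyte-lineage cells, probably because some carry ATP1B2, the ACSA-2 antigen. Block Fc receptors for 10 minutes, then incubate with anti-O4 beads for 15 minutes at 2–8°C. Wash, load a column in 500 µL, and collect the flow-through with three 500 µL washes. Pellet these cells, label with 10 µL of ACSA-2 beads in 100 µL for 15 minutes, wash, and select over two fresh columns. Sparse evidence suggests about 85% astrocytes and 6% O4-positive cells. Stain each region's eluate, and if much more than 5–10% remains O4-positive, titrate the beads or repeat the depletion.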